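# Some syncytia in a GFP reporter virus infection show no GFP

When you score a reporter virus by imaging, you usually expect every infected cell still on the plate to be green. In L929 fibroblasts infected with the lytic, cell-fusing coronavirus MHV-A59-GFP, however, some syncytia appear as clusters of DAPI-stained nuclei with no GFP signal. A GFP-only score counts those nuclei as uninfected. The evidence is an unquantified example image and a remark, so how common these clusters are, and whether all are truly infected and fused, isn't established.

At an MOI of 0.1, GFP positivity peaks 20–24 hours after infection, and cell death, measured by Annexin V, then rises rapidly. The likely reason for the dark syncytia is that dying cells rapidly lose GFP. Whether they occur with other MOIs, cell lines or fusogenic reporter viruses isn't established, so check those systems too.

Start with a pilot time course, imaging GFP and Annexin V hourly for 48 hours, and choose an endpoint near the GFP peak. The timing is right if GFP is near its maximum and Annexin V has yet to climb steeply. It isn't established that fixing earlier avoids dark syncytia, so look for them at whichever time you choose.

For scoring, start by detecting syncytia from DAPI alone, as unusually tight clusters of nuclei more than 40 μm across. Report them alongside GFP area and cell number. This picks out dark clusters whether they lost GFP or were never bright, and the count responds to antiviral treatment. Whether adding syncytia improves accuracy over GFP alone isn't established. The detection is working if its outlines match the syncytia you see by eye, uninfected wells give few hits, and an inhibitor such as 10 μM remdesivir brings the count down toward that background.

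Before relying on the counts, compare GFP-negative clusters in infected and equally dense uninfected wells at your planned endpoint. Ideally, also stain for viral antigen to distinguish infected syncytia from ordinary clumps. If the dark clusters are infection-specific and you need a single score, first try the fraction of nuclei lying in either a GFP region or a syncytium. That score is untested, so validate it against the antigen stain.

Let the comparison decide your readout. If uninfected wells have as many dark clusters as infected wells, retune the detection or drop it in favor of antigen staining. If dark clusters are rare at an endpoint near the GFP peak, GFP with nuclear counts is still the right approach. If they are common and specific to infection, keep syncytium scoring alongside GFP area and cell number.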